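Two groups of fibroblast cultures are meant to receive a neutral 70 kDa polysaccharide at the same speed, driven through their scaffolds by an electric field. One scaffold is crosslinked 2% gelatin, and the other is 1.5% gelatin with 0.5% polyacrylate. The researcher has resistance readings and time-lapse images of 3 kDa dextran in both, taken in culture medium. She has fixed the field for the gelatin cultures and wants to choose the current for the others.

**What produces the motion in her images?**

The field drives liquid through the pores, carrying dextran that also diffuses and interacts with the network. Subtracting the field-off front speed from the field-on speed, over equal intervals, and dividing by the field gives apparent mobility μ. That value belongs to this particular combination of tracer, scaffold and medium.

**What happens if she matches speeds using those images?**

The polysaccharide could move about three times faster in the blend than in the control. A 70 kDa molecule may have only half the small tracer's mobility in gelatin, but about one and a half times its mobility with polyacrylate. She might then mistake unequal delivery for a cellular response to the scaffold.

**How should she choose the current?**

Because this pattern has not appeared consistently across laboratories, she should first measure 3, 10 and 70 kDa tracers in at least three channels per scaffold. Using the 70 kDa mobilities, she sets E_blend = E_plain × μ_plain/μ_blend. The current is then I = E_blend × L/R, where L and R are the blend channel's length and resistance.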